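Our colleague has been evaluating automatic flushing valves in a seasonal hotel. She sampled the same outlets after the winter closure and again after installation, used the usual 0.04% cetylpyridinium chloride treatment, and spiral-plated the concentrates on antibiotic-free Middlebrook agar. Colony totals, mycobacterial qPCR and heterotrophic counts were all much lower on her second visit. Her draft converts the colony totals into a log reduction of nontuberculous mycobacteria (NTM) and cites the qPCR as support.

Review: The baseline may be mostly other bacteria. When background is heavy, enough competitors survive this treatment that NTM can form under a tenth of colonies, exaggerating the reduction. High heterotrophic counts warn of this, whereas qPCR cannot vouch for colonies because stagnation favors both groups. Identify a random 10% or more per sample by MALDI-TOF with mycobacterial extraction and references. Multiply each total by its own NTM isolates ÷ isolates analyzed, then recalculate. Flag overgrown baselines as compromised, since masked NTM leave even the corrected reduction uncertain.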